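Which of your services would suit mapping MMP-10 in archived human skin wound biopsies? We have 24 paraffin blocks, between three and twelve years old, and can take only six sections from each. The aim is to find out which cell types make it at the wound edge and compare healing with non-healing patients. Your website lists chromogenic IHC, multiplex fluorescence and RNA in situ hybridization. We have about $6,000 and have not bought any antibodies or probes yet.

I would choose RNA in situ hybridization, because MMP-10 is secreted and its mRNA better identifies the cells making it. Add a pan-cytokeratin co-stain, since wound edge keratinocytes are the likeliest source.

Pilot four blocks spanning the age range first, as older RNA may be degraded. Allocate one section each to H&E, MMP10, a PPIB positive control and a dapB negative control, leaving two for repeats or CD68 co-staining. Cut them fresh and balance block age between patient groups.

If RNA quality is poor, use chromogenic IHC with an antibody shown not to recognize MMP-3. Multiplex fluorescence identifies more cell types, but optimization would strain your tissue and budget. Request a staged quote, and drop the co-stain first if it exceeds $6,000, since keratinocytes are recognizable by morphology.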